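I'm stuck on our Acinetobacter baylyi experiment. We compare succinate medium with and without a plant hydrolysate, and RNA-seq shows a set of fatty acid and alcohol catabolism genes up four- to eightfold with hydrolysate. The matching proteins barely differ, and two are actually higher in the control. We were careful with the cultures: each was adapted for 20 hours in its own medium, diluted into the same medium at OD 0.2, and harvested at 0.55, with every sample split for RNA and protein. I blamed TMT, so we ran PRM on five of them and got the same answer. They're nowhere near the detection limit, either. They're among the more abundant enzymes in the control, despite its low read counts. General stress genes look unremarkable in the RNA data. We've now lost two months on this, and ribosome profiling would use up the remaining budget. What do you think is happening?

My best bet is that the control's enzymes are left over from the preculture. After 20 hours, succinate cultures will have been starved for a long time, which can induce fatty acid and alcohol catabolism as catabolite repression lifts and stored wax esters are consumed. Fresh succinate lowers the mRNA within minutes, but stable proteins must be diluted by growth. OD 0.2 to 0.55 is only 1.5 doublings, so about 36% of your harvested biomass came from the inoculum.

Adapting each culture in its own medium doesn't prevent this. The succinate preculture may even make more of these enzymes than the hydrolysate one, which would explain the two that are higher in the control. Unremarkable stress genes don't rule it out either, since their mRNA would have reset by harvest, and your enzymes needn't be part of that response. It's still an inference until you measure the precultures.

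Hold off on ribosome profiling. Repeat your original protocol and run your existing PRM assay, with RT-qPCR, on both 20-hour precultures and at OD 0.3, 0.4 and 0.55. Alongside, grow three replicates per medium for about ten generations in exponential phase, using two successive dilutions of about 1:50 and never exceeding OD 0.55. That should separate the possibilities, likeliest first:

- With carryover, the enzymes start high in the succinate preculture and fall with growth, and the expected difference appears in the extended cultures. Use those cultures for the new comparison.
- With late induction, the hydrolysate mRNA rises only shortly before harvest, perhaps as preferred substrates run out, and protein hasn't caught up. This could add to carryover. Sample again 30 and 60 minutes later.
- With real differences in translation or turnover, the mismatch survives extended growth despite steady mRNA levels. Check protein turnover with a 15N medium switch and PRM, and consider ribosome profiling only if degradation doesn't explain it.

If you froze any preculture pellets, run those first. Normalise to total protein or several stable proteins, avoiding ribosomal proteins because they track growth phase. Use medium-matched OD blanks too, since hydrolysate can absorb or scatter light, and freeze spare pellets from the extended cultures for a full proteome.

Your two months aren't wasted. The agreement between TMT and PRM suggests the measurements are sound, and you already have the assay to settle this.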